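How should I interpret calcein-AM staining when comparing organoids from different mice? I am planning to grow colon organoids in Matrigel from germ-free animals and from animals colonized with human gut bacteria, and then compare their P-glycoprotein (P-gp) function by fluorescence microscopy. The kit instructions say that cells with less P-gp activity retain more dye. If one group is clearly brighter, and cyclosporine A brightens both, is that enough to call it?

It is not enough. The kit's rule assumes comparable dye loading and hydrolysis, and a pump that faces the medium.

Calcein-AM stays dark until esterases cut it, and your groups could differ at that step. Conventional organoids are also usually apical-in, which means that P-gp exports into their own sealed lumen. Extra pumping therefore need not darken the whole structure.

Your system shows the difficulty well. Colon organoids from mice given human microbes look brighter than germ-free ones, although colon tissue from colonized mice has more P-gp. That tissue also has more carboxylesterase 2 transcripts, making faster dye cleavage one possible explanation.

Cyclosporine A does brighten both groups, but it is not selective, and a response within each group does not validate the comparison between them. Instead, measure the between-group gap with and without a saturating dose of a selective P-gp inhibitor, keeping imaging settings identical. Any gap that survives involves something besides P-gp.

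With images alone, describe the brightness difference, explain that hydrolysis and efflux are not separable in it, and call relative P-gp activity unknown.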